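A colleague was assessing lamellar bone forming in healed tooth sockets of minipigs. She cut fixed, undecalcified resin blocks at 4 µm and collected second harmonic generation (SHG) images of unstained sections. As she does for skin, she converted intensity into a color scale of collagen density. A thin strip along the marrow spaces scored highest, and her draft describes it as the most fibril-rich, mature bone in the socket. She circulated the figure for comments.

The strip is more likely to be deep osteoid, with little mineral and far fewer fibrils than the dimmer bone beneath it. Collagen molecules there appear to be aligned before many fibrils have formed, and that order is enough for SHG. Mineral may also reduce the signal from mature bone. Her scale would then rank the tissues in reverse and extend the bone outline by the strip's width, often around 8 µm.

The essential revision is a mineral map of each section she actually imaged. Serial sections are too different to identify such a narrow feature.

She should first confirm that strip and bone share a frame and that the strip is unsaturated. Excitation at 910 nm and detection at 450–460 nm are suitable for repeats. Next she should obtain backscattered electron images and calcium profiles from those sections and register them to SHG by osteocyte lacunae. Tissue outlines are unreliable because high-energy backscatter may miss osteoid. A bordering band with SHG and little or no mineral can provisionally be called deep osteoid.

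Rotating crossed polarizers should then reveal birefringent bands continuous with the lamellae, whereas disordered superficial osteoid stays dark. Goldner trichrome on a neighboring section may add support by staining the deep layer red.

She should replace the density score with (osteoid intensity − background)/(bone intensity − background), pairing nearby regions of similar lamellar orientation and treating the roughly 10 µm calcium gradient separately. Values above one are expected. Fibril content needs its own check, preferably by transmission electron microscopy.

This ordering rests on little evidence, so she should estimate the ratio across her minipigs. She should not extend it to woven bone remaining in the sockets, or expect a deep layer on every surface. Reimaging a section after decalcification would probe the unproven role of mineral.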